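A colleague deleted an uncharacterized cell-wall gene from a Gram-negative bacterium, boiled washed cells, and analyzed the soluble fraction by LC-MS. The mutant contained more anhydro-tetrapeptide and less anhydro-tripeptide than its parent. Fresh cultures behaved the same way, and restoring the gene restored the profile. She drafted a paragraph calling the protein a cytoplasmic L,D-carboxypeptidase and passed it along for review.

The phenotype belongs to this gene, but the assignment is premature. Anhydromuropeptides are cut from the wall and carry its stem composition with them. A wall that has lost a periplasmic L,D-transpeptidase contains fewer tripeptides, so it sheds tetrapeptide-rich fragments even when cytoplasmic trimming works. That defect would replicate and complement equally well.

I would ask for three comparisons with the parent.

First, search the existing runs for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Without the carboxypeptidase, Mpl recycles untrimmed stems, so the former should become abundant as the latter falls. Transpeptidase loss should cause no such accumulation.

Second, digest sacculi with muramidase. Depleted 3-3 cross-links, tripeptides and glycine-exchanged stems would indicate a transpeptidase.

Third, delete the importer gene ampG from both strains and analyze cells and supernatant. The anhydro-tetrapeptide difference should disappear if the enzyme is cytoplasmic.

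These expectations rest on limited work in one species, so she should confirm the answer with purified protein and a functional fluorescent fusion. For now, her paragraph should say that the gene affects the tetrapeptide-to-tripeptide balance of turnover products, with reaction and compartment unresolved.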